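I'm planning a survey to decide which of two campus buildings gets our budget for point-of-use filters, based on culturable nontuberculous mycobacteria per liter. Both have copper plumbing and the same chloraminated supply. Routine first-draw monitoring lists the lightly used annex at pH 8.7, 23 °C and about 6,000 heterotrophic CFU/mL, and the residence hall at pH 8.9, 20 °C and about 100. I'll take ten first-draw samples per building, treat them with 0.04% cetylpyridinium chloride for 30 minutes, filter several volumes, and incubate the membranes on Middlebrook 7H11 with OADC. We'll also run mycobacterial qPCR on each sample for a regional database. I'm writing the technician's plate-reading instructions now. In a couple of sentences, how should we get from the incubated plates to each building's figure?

The annex has about sixty times the heterotrophic count of the residence hall, and the plates have to compare the two fairly. The simple instruction would be to count colonies on a readable membrane and divide by the volume filtered, trusting the cetylpyridinium chloride to leave only mycobacteria.

If that sent the filters to the wrong building, the likeliest cause would be that many colonies were something else. The treatment only reduces the background, and 7H11 with OADC will feed plenty of survivors. A 100 mL annex sample starts with about 600,000 heterotrophs, so survival of just one in ten thousand would leave sixty colonies, against one from the hall. That could create the whole difference between buildings. Chloraminated plumbing can also favor tolerant organisms such as Methylobacterium, and colony appearance will not reliably exclude every survivor. The stagnant annex may truly have more mycobacteria, but raw counts would point that way regardless.

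Other problems worry me less. The treatment kills some mycobacteria too, but with the same supply, pipe material and nearly the same pH, I have no strong reason to expect very different losses. Filtering several volumes should handle crowding. The qPCR cannot correct the counts, because it includes DNA from dead cells and does not identify what grew on the membrane.

I would give the technician these two sentences: "On each sample's best countable membrane, count each colony type separately and acid-fast stain five randomly chosen colonies of each type, or all if fewer, recording samples with only overgrown membranes as unreadable rather than zero. Multiply each type's count by the fraction confirmed as acid-fast rods, sum these, divide by the liters of original water filtered, and report each building's median across readable samples, including zeros, alongside the number unreadable." I cannot tell in advance whether confirmation will change the ranking, but I am confident that the risk is large enough to justify the staining.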